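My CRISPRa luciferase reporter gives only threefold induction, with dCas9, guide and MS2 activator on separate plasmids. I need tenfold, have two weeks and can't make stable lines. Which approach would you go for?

I'd pool three or four guides against the promoter and cut the amount of reporter. Guides often act synergistically, and excess reporter raises background while spreading the activator thinly. Aim within about 200 bp upstream of the transcription start, and order the oligos today.

While cloning, try 2, 10 and 25 ng reporter per 96-well, with roughly 25 ng each of dCas9, guide and activator plasmids, and filler to 100 ng. Read at 48 hours against a non-targeting guide at each reporter dose, normalising to a little TK-Renilla. In week two, test the pool at the best dose and repeat the winner.

Check first that your guide scaffold actually carries MS2 loops, since a standard one won't recruit the activator. If your dCas9 is unfused, swap to dCas9-VP64, which pairs well with MS2-p65-HSF1.

If the non-targeting wells stay bright, the promoter may be too active to allow tenfold. Provided you don't need the native promoter, a minimal promoter behind five to eight copies of your target site is then the strongest option, so borrow or order one now. If induced counts stay weak instead, try dCas9-VPR with standard guides.

I wouldn't spend the fortnight merging plasmids, because those mixed before complexing mostly reach the same cells.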